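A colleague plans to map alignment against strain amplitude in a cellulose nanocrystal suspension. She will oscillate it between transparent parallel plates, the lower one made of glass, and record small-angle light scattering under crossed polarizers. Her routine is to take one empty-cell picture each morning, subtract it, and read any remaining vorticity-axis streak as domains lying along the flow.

The morning picture is insufficient. Despite crossed polarizers, the apparatus can produce that streak at some lower-plate positions and none at others. She should image the empty cell around a full turn at her measurement settings. If dirt is behind any streaks, cleaning may remove them, and she can also seek a clear position. She should then repeat the blanks and one sample. Persistent streaks can be excluded with a fixed, reported mask, sacrificing real signal there. Approve the plan once the full turn is added.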